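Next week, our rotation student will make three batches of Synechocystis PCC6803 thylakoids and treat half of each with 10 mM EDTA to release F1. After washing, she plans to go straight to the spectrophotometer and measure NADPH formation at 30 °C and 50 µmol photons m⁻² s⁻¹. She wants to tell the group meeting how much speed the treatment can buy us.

Add purified phycobilisomes to both halves of every batch before measuring. Use 18 µg phycocyanin and 9 µg allophycocyanin for each 5 µg chlorophyll in a milliliter, keep the tubes dark for 20 minutes at room temperature, and spin away unbound protein. Her present plan will show a gain of only around a third, since stripped membranes retain too few of these antennae to use the light well. With both halves replenished, the stripped half runs about twice as fast as the control, rivaling FCCP uncoupling. She should present that comparison.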